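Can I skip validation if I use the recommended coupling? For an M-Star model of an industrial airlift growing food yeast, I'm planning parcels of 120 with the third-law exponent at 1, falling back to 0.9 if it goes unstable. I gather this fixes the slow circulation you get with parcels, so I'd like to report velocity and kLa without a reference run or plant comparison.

Keep those settings, but do the checks. The default's square-root force scaling weakens circulation with little warning from kLa, and an exponent of 1 does restore velocity in a pilot airlift, although kLa comes out low. At your scale you may need 0.9, which gives more flow than the default but can't be assumed to recover it all. Nor is individual tracking necessarily closer to reality. Compare velocity and kLa separately with a one-bubble-per-parcel run, scaled down if necessary, and let any plant measurements choose the final exponent.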